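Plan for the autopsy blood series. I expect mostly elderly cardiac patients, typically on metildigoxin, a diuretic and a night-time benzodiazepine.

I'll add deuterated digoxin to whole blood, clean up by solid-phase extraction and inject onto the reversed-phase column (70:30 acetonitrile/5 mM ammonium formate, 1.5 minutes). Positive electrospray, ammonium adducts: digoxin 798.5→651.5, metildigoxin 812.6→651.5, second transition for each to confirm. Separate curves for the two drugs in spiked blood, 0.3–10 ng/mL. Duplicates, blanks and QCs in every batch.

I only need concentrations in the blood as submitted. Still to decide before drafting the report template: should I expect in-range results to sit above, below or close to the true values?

Tandem MS selects by precursor and product mass, so the two glycosides remain distinguishable even though they will elute early and close together. Benzodiazepines and diuretics may elute with them, but at roughly 250–450 Da they are far from precursors near m/z 800. They could suppress ionisation, but deuterated digoxin shares that suppression with digoxin and, in this short run, largely with metildigoxin too. Separate blood curves cover differences in recovery and response, and the second transitions check identity.

I expect in-range results close to the true values, within ordinary assay error. The template will list each drug separately in ng/mL of submitted blood, with its uncertainty and no correction.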